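Dual-energy CT is meant to identify and measure materials by comparing how strongly they block X-rays at two energies. Software written for iodine adjusts that comparison for body size. Calcium needs less adjustment but gets iodine's anyway, so sequential scans of abdomen-sized objects report too little of it. A property of one substance has been treated as a property of the machine.

Ecologists face a similar choice of numbers.

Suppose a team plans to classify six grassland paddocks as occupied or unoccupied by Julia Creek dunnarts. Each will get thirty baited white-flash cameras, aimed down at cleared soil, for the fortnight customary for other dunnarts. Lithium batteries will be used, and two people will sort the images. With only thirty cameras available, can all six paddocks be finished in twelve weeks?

The timetable rests on a duration suited to other species, and so assumes their readiness to be photographed. The relatives are the iodine and this dunnart is the calcium. If it visits less often, the cameras will leave too early and occupied paddocks will be listed as empty.

That can happen. Such cameras may record planigales, which are smaller marsupials, quite readily, yet detect this dunnart about a tenth as often per night as box traps do. At roughly one event per 1,800 camera-nights, each fortnight offers only about a one-in-five chance.

There is no software correction to switch off here, so the method itself may have to change. Because findings differ between teams, first alternate cameras and Elliott box traps on occupied ground, removing camera bait during trapping. Divide dunnart detections by working trap-nights to get each method's rate, p. Schedule at least ln(0.05)/ln(1 − p) trap-nights per paddock for a 95% chance, spread across sessions. That could mean about 570 with box traps, or over 5,000 with cameras.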